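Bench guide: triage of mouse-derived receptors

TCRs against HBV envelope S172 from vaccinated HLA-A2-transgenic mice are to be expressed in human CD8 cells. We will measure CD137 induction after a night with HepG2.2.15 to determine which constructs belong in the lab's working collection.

The customary rule discards nonresponders, but it can lose useful receptors. HepG2.2.15 goes unrecognized by some S172 TCRs, of which one at minimum detects other HLA-A2-positive targets, infected HepaRG included.

1. Retest each negative on S-transfected HLA-A2 HeLa, because an unrelated cell can reveal missed activity.
2. Run empty-vector cells alongside to show that activation requires antigen.
3. For fresh screens, try both backgrounds plus an envelope-rich HepG2 line immediately, so antigen quantity varies too.
4. Bank every construct that responds specifically to any of these targets.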